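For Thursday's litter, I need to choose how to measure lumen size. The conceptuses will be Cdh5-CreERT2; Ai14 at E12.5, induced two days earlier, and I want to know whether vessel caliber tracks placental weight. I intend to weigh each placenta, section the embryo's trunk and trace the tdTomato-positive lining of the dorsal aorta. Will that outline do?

Red outlines would mislead me in the placental labyrinth, where this driver also labels trophoblast around maternal blood and I'd need Endomucin to identify fetal vessels. Here, though, the placenta only goes on the balance. I'm imaging the aorta, which has no trophoblast, and the driver labels most of its endothelium as intended. A trophoblast co-stain would add nothing.

I'll keep my usual Cre-negative background control, take transverse sections at matching levels and measure the area inside the red lining.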